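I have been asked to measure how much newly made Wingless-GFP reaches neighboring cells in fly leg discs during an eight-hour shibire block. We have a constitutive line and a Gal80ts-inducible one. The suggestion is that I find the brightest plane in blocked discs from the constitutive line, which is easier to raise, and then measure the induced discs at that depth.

The discs that would set my focus have a different expression history from the discs I would measure. That matters for cholesterol-modified Hedgehog-GFP in blocked wing discs: constitutive expression loads basal membranes as well as puncta, while induction with the block gives mainly puncta and no visible basal loading. If that basal material is protein left from before the block, my constitutive line might carry a similar store. Wingless in the leg could also behave quite differently, so I need to see both patterns.

I will move both lines from 18°C to 32°C for eight hours, which starts expression and the block together in the inducible one. Producing cells will get wild-type Dynamin and a marker, and I will include uninduced and unblocked controls. For several discs per line, I will collect the entire depth at about 0.5 µm spacing with identical settings, then compare basal membrane signal and puncta.

A borrowed plane could make me undercount arrival, so I will take the delivery measurement from whole stacks of the induced discs.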